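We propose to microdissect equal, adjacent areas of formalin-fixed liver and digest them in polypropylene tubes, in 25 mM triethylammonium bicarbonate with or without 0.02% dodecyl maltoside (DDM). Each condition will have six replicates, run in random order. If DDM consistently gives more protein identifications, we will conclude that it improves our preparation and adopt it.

Unequal input would be a reviewer's first worry, but equal, adjacent areas address that. I also considered whether the additive suits the container, since protection against surface losses can become a liability where those losses are slight. In droplets hanging from Teflon, which probably adsorb little, plain buffer can outperform even low doses of DDM. That effect is unexplained and varies between labs, so users of those chips should check for it.

These samples, however, stay in polypropylene tubes. Plastic walls take up an appreciable fraction of a tiny protein sample, and limiting that loss is the established reason for adding DDM. A gain would be unsurprising and can be read at face value. Run the comparison as written, and adopt 0.02% DDM for these tubes if it wins.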